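Manganese-enhanced MRI maps where a patch of mouse cortex sends its connections. Some targets brighten within hours of injection and fade by the next day, probably because the tracer clears faster than it is resupplied. A next-day scan undersells them.

Likewise, low oxygen suppresses interferon production by natural killer cells in mixed blood cultures at day three. By day seven the difference reverses, probably because control cells divide and lose output. In both cases, later events overwrite an early effect.

**Exercise.**

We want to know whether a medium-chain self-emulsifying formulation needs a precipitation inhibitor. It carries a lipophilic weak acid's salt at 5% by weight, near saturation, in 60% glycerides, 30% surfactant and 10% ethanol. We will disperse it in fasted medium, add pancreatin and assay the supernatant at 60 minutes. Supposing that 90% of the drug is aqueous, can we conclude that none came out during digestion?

**Solution.** One late reading is being asked to describe a whole hour, and anything that reverses within that hour leaves little trace. Pancreatin corresponds to the injection, and drug returning to the supernatant to the fading tracer. The reading could greatly understate the loss, so the conclusion does not follow.

Such formulations can give their highest aqueous concentration during dispersion and their lowest in the first minutes of digestion, when drug enters a dense oil and some precipitate before partly returning. Sample just before adding enzyme and about 5 minutes afterwards. Inhibit lipase immediately, centrifuge both samples identically, and avoid the oil above the pellet. Compare each supernatant with the uncentrifuged total before deciding about the additive.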